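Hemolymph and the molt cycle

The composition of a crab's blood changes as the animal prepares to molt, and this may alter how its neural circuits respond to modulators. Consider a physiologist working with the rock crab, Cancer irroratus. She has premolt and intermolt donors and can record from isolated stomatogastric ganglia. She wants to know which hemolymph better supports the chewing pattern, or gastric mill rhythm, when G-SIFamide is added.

Such recordings come from bathing a ganglion in peptide-supplemented hemolymph, and it is tempting to try both samples in succession. In Cancer borealis, however, one exposure suppresses gastric mill reactivation for hours, while an intact pyloric response falsely suggests recovery. Therefore, randomize each ganglion to one sample, apply peptide in it once, and compare groups. Identify the rhythm by inferior cardiac bursts lasting at least one second, without requiring lateral and dorsal gastric alternation. Rock crabs may differ, but reuse ganglia only if a pilot shows that repeating the strongest treatment reproduces the gastric mill response.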